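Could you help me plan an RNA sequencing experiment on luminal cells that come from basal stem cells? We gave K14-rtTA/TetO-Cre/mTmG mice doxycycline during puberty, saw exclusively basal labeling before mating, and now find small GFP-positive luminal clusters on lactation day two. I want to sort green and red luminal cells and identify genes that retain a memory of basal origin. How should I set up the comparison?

This driver can label luminal cells during pregnancy without doxycycline, even when virgin labeling is purely basal. Your clusters probably reflect that leak, so you could end up sequencing ordinary luminal cells in both tubes.

First collect never-induced mice of identical genotype and parity on lactation day two. Count luminal clones per epithelial area in each animal, and subtract their mean from the induced mean. Evidence on the leak is limited, so your own measurement matters. Without an excess, drop the sequencing. With one, verify basal ancestry independently before sorting.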